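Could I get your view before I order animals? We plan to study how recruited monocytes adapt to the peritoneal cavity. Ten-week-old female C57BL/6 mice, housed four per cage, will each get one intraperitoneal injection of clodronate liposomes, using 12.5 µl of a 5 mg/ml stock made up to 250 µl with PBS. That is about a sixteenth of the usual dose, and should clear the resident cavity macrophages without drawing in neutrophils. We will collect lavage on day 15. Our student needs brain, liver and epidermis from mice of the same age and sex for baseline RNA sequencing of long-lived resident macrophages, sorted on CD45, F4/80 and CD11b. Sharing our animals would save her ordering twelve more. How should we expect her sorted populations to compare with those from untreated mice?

Would I expect a small peritoneal dose to leave her tissues untouched? It is tempting, since 12.5 µl at 5 mg/ml is only 62.5 µg, but each tissue needs its own argument.

Can the liposomes reach microglia or Langerhans cells? They do not appreciably cross an intact blood-brain barrier or enter the avascular epidermis, so I expect no depletion. Lingering indirect effects on transcription seem unlikely, though possible.

Does the liver have similar protection? No. Peritoneal fluid drains through lymphatics into blood, from which Kupffer cells avidly capture liposomes. The cavity macrophages may absorb most of this dose, but clearing them without attracting neutrophils does not tell me how much escapes.

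Wouldn't fifteen days repair any loss? It could restore numbers, but partly through recruited monocytes, the very process you are studying in the cavity. These can remain transcriptionally distinct for weeks.

Would her sort exclude them? Not reliably, because replacements become F4/80-high and CD11b-intermediate, like the original Kupffer cells. Her plots and yields could look normal while her supposedly long-lived population included cells under two weeks old.

Could another marker rescue it? Replacements acquire Tim4 slowly, so gating on Tim4 would remove most of them. However, survivors that had ingested liposomes or divided to fill gaps might still differ from baseline, and without untreated animals she could not tell.

What would I order, then? I would share your mice for brain and epidermis, where I am fairly confident of a close match to untreated animals, and record the treatment with her data. For liver, I would order untreated mice of the same age and sex. I expect your animals' Kupffer cells to look normal on her panel, but hidden replacement is a real risk, whose size I cannot predict at this dose.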